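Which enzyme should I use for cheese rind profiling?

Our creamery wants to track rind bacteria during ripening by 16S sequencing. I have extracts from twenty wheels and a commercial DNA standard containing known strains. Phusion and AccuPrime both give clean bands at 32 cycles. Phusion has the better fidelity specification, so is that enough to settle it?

No, because that specification concerns miscopied bases, most of which denoising will remove. It does not predict chimeras, the hybrids made when a partial copy from one bacterium primes on DNA from another. Software misses many of these, leaving apparent rind organisms that never existed. Phusion can make several times more than AccuPrime despite copying more accurately.

Run your standard and a few rinds with each enzyme at 32, 28 and 24 cycles, and sequence them. Build all two-parent chimeras from the standard's reference sequences. Count a read from the standard as chimeric if it is at least three bases closer to one of those than to any reference. Divide that count by total reads and multiply by 100.

Use the other reads to measure base errors before and after denoising, and check how many known chimeras your caller finds. Pick the enzyme combining few chimeras, low denoised error and adequate yield, at the lowest workable cycle number. Keep those measurements as your baseline. Brand rankings rest on limited evidence, and the gap may differ in rinds.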